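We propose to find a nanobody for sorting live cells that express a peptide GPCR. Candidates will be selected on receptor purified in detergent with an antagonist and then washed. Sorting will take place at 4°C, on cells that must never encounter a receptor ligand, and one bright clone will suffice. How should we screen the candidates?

Review: A component present during preparation will be absent at testing, and interactions that lean on such a component can disappear. Indeed, some nanobodies selected like this bind cells only when a ligand is supplied, possibly because they contact the drug too.

Your pool may well contain them. However, your cells can never receive a ligand, so those clones could not do the job, and missing them costs nothing.

Use the usual ligand-free screen. Stain intact cells with 250 nM nanobody for an hour at 4°C in sorting buffer. Choose the brightest clone that leaves receptor-negative cells unstained, and record the failures simply as unsuitable for this sort.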